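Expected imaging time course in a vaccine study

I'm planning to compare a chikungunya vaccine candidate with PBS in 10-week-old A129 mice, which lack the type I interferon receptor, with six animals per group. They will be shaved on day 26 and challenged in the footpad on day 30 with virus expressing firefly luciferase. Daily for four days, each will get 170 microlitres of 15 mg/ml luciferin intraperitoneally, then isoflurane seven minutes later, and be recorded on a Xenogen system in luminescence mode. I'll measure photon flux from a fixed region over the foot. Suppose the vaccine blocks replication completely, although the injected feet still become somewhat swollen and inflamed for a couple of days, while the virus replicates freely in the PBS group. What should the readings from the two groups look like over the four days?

The swollen feet in the vaccinated group raise the question of whether inflammation plus luciferin could produce light without viral replication. Any such light will be negligible. Mice have no luciferase, D-luciferin emits essentially nothing on its own, and luminescence mode uses no excitation light to cause autofluorescence. Inflamed tissue does emit extremely faint chemiluminescence, but imaging it usefully generally takes a probe such as luminol. It is far too weak to resemble a replicating reporter virus.

The vaccinated feet should therefore give low, essentially flat readings on all four days, close to those of an uninfected foot, even while swollen. The values will not be zero, because the camera and animal contribute a small background.

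The PBS feet should be clearly positive by day 1 and climb steeply over the next day or two, reaching roughly hundreds to thousands of times background or more, then remaining high or levelling off. Some of these mice may reach humane endpoints by day 4. On a logarithmic plot, expect a high, rising PBS curve above a flat vaccine baseline.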